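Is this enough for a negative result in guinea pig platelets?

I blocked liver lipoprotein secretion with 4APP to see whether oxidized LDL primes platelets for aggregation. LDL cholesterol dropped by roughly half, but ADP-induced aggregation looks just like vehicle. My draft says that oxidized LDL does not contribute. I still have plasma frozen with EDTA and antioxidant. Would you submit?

Not yet, because you may never have lowered oxidized LDL. Its total depends on both how much LDL circulates and how oxidized that LDL is. Mice on 4APP can end up with half the LDL at nearly twice the oxidation, and 0.5 × 2 = 1. Support for this is sparse, and guinea pigs may differ.

Dot blot your plasma with the oxidized-phospholipid antibody E06, loading by volume. Normalizing to apoB would only show oxidation per particle. Unless signal per mL falls beyond technical and vehicle variability, your hypothesis remains untested. In that case, repeat with oxidation inhibited too.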